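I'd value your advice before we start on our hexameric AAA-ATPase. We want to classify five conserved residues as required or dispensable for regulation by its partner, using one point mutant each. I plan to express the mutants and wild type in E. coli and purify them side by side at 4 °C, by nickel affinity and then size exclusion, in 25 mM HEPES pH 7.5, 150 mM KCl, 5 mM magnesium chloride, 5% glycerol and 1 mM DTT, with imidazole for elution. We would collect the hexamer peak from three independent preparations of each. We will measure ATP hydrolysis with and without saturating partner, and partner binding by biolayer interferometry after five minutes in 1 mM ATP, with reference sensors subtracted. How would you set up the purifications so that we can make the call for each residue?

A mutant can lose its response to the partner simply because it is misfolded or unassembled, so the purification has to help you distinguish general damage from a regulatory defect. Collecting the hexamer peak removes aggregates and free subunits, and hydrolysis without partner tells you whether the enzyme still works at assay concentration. Passing those checks does not make a phenotype secure, however, for a reason that has emerged only through experiment, and so far on limited evidence. A mutant purified without nucleotide, as yours would be, can fail to bind or respond to its partner, yet do both when ADP is present throughout purification. An apparently harmless substitution can also turn out to raise basal activity. These differences can survive five minutes in 1 mM ATP. The mechanism is unsettled and it may not apply to every family member, so you need to try both conditions on yours.

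Halve each cell pellet, including wild type, and purify one portion in your planned buffers and the other with 1 mM ADP added from lysis through size exclusion. Match the final ADP in all assays so that carryover cannot pass for a lasting effect, and quantify protein by Bradford because ADP distorts absorbance.

Then compare each mutant with wild type from the same condition. Leave it unclassified if it fails to assemble or turn over, and report both outcomes if the preparations disagree. Regulation lost in both supports calling the residue required, while normal behaviour in both supports calling it dispensable for that substitution.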